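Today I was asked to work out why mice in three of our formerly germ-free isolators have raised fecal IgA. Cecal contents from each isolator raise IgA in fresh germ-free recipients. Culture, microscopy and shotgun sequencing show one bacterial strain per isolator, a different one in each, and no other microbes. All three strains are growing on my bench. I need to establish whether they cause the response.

My first thought is whether a pure culture would lose partners that traveled in the cecal contents. That happens with complex donor communities, and it would send me to antibiotic-treated mice from the affected colony. But each donor here carries just one strain, so the trait already occurs without microbial partners. Germ-free recipients reproduce that setting exactly. I will give each strain to its own germ-free group, keep vehicle controls, confirm colonization and compare IgA, using the matching cecal contents as the positive control.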